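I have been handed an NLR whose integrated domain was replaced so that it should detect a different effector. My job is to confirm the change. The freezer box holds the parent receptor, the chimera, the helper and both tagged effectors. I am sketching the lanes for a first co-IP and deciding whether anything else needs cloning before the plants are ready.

I would expect the old band to vanish only if the domain were that effector's sole contact. But the rest of the receptor is unchanged and could still bring it down. I will therefore join the flanking domains now and run this deletion beside parent and chimera against both effectors. If the old band survives deletion, with no binding to the purified replacement domain and no response, I will call it unproductive association. My verdict on the switch will come from helper-dependent cell death with the new effector and none with the old.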